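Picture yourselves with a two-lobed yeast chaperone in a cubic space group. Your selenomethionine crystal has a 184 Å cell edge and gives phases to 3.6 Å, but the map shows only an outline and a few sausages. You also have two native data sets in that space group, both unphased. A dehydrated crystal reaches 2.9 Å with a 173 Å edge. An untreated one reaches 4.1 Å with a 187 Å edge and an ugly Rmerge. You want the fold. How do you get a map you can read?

Begin by averaging density with the 4.1 Å crystal, because its cell is closest. Mask the molecule, start from a near-identity operator and refine it. I know the 2.9 Å set is tempting, but an edge 6% shorter means about 17% less volume, and that squeeze can twist the lobes. No single operator can then match them both. Once the map improves, cut out each lobe's density and place it separately in the dehydrated crystal by molecular replacement. The evidence for this order is thin, so check that connectivity really improves.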